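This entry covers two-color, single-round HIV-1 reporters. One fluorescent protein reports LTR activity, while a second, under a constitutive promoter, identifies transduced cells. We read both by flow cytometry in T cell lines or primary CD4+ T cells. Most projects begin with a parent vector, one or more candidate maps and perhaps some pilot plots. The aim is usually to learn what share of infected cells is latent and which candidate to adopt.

1. Place the constitutive cassette downstream of the second tat and rev coding exons, around the env/nef junction, and accept losing Nef. The tempting site within env lies in the tat/rev intron. A cassette there can deplete Tat and Rev, reducing transcription and unspliced RNA export until most cells look latent.

2. Disable env by a separate internal deletion. Retain the splice sites, Rev response element, polypurine tract and 3′ LTR, because expression and transduction depend on them.

3. Transfect the candidate and its unmodified parent in parallel. Measure spliced tat/rev by RT-qPCR, normalized to gag, then tat and rev individually. Even with downstream placement, a healthy total can hide low rev.

4. Infect at several doses and calculate active fraction = double-positive cells / all constitutive-marker-positive cells. This rises with inoculum, so unequal infection can masquerade as a difference between constructs.

5. Plot active fraction against total infection and compare candidates only where their ranges overlap. Use Deming regression, because both axes carry error.

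6. Follow activated primary cells beyond five days. With a sound reporter, expect most initially silent cells to turn on.

7. Supply Tat and Rev separately in trans to identify what is limiting. Tat should raise the active fraction and flatten its dose dependence. Rev mainly restores output after stimulation.

8. Test ordinary stimulation, such as PMA and ionomycin. A weak response together with low tat/rev RNA suggests a defective construct. Rescue by an activator plus a histone deacetylase inhibitor is no validation, since that combination can override Tat deficiency.

9. If Nef is essential, validate the Nef-preserving design against its parent first. Nef appears dispensable for short-term latency in a cell line, but primary cells may differ. A size-matched intronic insert remains unproven.

This advice rests on few reporters, and results vary between labs, so run these checks on every new backbone.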